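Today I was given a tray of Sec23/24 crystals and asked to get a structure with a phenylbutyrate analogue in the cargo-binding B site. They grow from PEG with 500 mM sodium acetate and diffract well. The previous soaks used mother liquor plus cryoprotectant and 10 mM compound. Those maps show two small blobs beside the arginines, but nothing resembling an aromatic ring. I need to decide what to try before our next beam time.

My first thought was to soak for longer, but time will not help if the compound loses at equilibrium. The mother liquor has fifty times more acetate than ligand. These arginines recognize carboxylates, and acetate can sit in the pocket, so the blobs may well be acetate ions. The missing ring does not show that my compound cannot bind.

I need a stabilizing solution with sodium chloride replacing sodium acetate, at the same pH and precipitant concentration. If acetate was also doing the buffering, I will supply a suitable buffer without carboxylates. I will move the crystals over in steps, wash them through several fresh drops, and then add the compound. The cryoprotectant must contain chloride and ligand too, or the last dip could undo the soak.

Control crystals will get the same transfers, with NaCl matching the compound's sodium. That also tests whether diffraction survives the exchange.

I do not know acetate's affinity, so success is not guaranteed. Comparing maps from both salts, with and without compound, should help identify what occupies the pocket.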